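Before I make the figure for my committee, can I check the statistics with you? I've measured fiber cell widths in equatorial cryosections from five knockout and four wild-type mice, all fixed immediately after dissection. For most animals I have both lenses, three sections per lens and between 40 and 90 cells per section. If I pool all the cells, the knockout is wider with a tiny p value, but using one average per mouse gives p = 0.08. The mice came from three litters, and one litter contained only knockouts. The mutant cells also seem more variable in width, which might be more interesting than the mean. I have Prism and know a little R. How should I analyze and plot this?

Treat the mouse as the replicate, so n is five versus four and p = 0.08 is the result to report. Pooling treats related cells as independent and exaggerates your certainty. Average cells within sections, sections within lenses and lenses within mice, then use Welch's t test and give the difference with its 95% confidence interval. The data suggest widening but don't establish it.

Check litter in R using lmerTest: lmer(width ~ genotype + litter + (1|mouse/lens/section), data = d), with litter as a factor. The knockout-only litter can't separate genotype from litter, so also check that the difference holds within the mixed litters. Don't pick whichever analysis gives the smaller p.

For variability, calculate the coefficient of variation within each section, average to one value per mouse and compare those by Welch's test. This allows for wider cells having a larger SD. Label it exploratory, since you noticed it afterward, and confirm that you measured at matched depths, because depth and oblique cuts both change apparent width.

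In Prism, make a SuperPlot with faint individual cells behind large mouse means, using symbol shape for litter. Put the per-mouse coefficients of variation in a second panel. For the committee, propose a new littermate cohort, sized in advance, to test both findings.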